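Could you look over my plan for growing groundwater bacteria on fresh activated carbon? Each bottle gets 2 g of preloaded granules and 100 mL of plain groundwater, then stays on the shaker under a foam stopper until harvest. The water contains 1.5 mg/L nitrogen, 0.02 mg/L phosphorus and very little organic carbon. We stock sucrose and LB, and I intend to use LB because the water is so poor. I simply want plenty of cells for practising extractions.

Go ahead with LB. Choosing a complete medium can be a mistake when fresh water flows continuously over the carbon, because the accumulated minerals then let adsorbed sucrose support more biofilm. Your bottles receive a single 100 mL portion, so nothing accumulates.

Your supply is concentration × volume ÷ dry mass, or 0.075 mg nitrogen and 0.001 mg phosphorus per gram. Using 10 mg of sugar carbon would take roughly 1.2 mg and 0.26 mg. Even allowing for that estimate being generous, you are far short, and LB brings both elements with it.

Dilute sterile LB to 200 mg/L dissolved organic carbon and shake each 2 g portion in 100 mL for 24 hours at room temperature. Calculate uptake as the concentration drop × volume ÷ dry mass, aiming for about 10 mg/g. Rinse briefly and add the groundwater.

Include bottles of unloaded carbon. Sample on several days, sonicate everything identically, and report flow cytometry counts per dry gram. One sonication may release less than half of the attached cells.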